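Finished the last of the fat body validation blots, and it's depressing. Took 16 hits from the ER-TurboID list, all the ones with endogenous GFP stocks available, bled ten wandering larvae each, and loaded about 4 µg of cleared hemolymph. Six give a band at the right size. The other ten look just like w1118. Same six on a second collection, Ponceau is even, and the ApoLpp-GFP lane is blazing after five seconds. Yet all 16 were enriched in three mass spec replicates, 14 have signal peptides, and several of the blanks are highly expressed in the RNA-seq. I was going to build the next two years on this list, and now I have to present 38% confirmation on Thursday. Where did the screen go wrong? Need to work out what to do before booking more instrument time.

Your screen probably didn't go wrong. These blots may miss half or more of real circulating proteins: GFP can disturb secretion or get clipped off, and 4 µg is roughly 0.1 µl of hemolymph, mostly storage proteins. TurboID enriches scarce proteins, whereas ApoLpp is too abundant to test your detection limit. High RNA doesn't guarantee a band either.

1. Measure your miss rate. Blot at least five known hemolymph proteins with comparable endogenous GFP tags identically, spanning your candidates' abundance, size and processing. Include w1118 and an intracellular GFP line for leakage. Detecting two of five predicts about six bands even if all 16 circulate, though so few controls give only a rough estimate. A much higher control rate suggests false hits or easier controls.
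2. Before Thursday, rank all 16 by mass spec intensity. If the six cluster near the top, that supports a detection limit. Blot a recombinant GFP dilution series in w1118 hemolymph to measure it.
3. Enrich three or four blanks. Bleed 50 to 100 larvae into cold PBS with protease inhibitors and phenylthiourea, capture on GFP nanobody beads and load the entire eluate. Include w1118 and your weakest positive.
4. Blot and image fat body from the remaining blanks. No signal suggests a bad stock or untagged isoform, while ER accumulation suggests GFP is blocking secretion.
5. Look at nephrocytes and other tissues, since secreted proteins can be cleared quickly or bind matrix.

Hold off on another discovery run. If the pulldowns stay blank, spend the instrument time on targeted mass spec of untagged hemolymph.

On Thursday, say "six of 16 confirmed in unenriched hemolymph, ten inconclusive, sensitivity controls and enrichment next." That 38% is a floor for this set, and six reproducible hits are plenty to start building on.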